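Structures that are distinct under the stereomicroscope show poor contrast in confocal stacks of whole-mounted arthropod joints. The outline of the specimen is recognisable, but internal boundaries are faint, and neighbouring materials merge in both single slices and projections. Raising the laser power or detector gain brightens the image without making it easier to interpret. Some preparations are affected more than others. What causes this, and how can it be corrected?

Most likely your channels are recording fluorescence that the materials share. Cuticle and soft tissue emit broadly, so extra power or gain brightens everything together. Scattering and preparation differences then add to the problem.

Compare shallow and deep slices. Poor contrast at the surface suggests the first two causes, while deterioration with depth suggests the third.

1. The channels overlap. Scan sequentially at 405, 488, 561 and 640 nm, collecting around 420–480, 500–550, 570–630 and 650–720 nm, then examine overlays or ratios. Resilin-rich regions usually appear blue and sclerotised cuticle red, but chitinous cuticle can also appear blue. If your stereomicroscope contrast comes from UV, try a 355 nm laser, since 405 nm probably excites resilin weakly.
2. Tissue or fixative adds background. Remove muscle, avoid glutaraldehyde, and compare a fresh specimen with your worst preparation.
3. Scattering, refractive mismatch or pigment degrades the signal. Infiltrate with glycerol overnight, use a glycerol or silicone immersion objective, and mount the joint close to the coverslip. Image dark specimens from both sides, because bleaching can alter autofluorescence.

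Keep the pinhole at one Airy unit, and judge single slices, since projections superimpose materials.

If boundaries remain faint, cut 50–100 µm vibratome sections. Sharp boundaries there implicate thickness. Otherwise, the materials may need a stain, such as Congo red for chitin. For resilin, try Acridine Orange (488 nm excitation, 520–580 nm collection). It marks resilin in froghopper and planthopper energy stores but is not chemically specific, so check it against a wide-field UV photograph taken before staining.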